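An experiment keeps changing while nobody is measuring it, and later events can undo earlier ones. Seedling roots, for example, may be slowed by rapamycin for only a day or two, possibly because it comes out of solution. Measuring once, near the end of the week, makes the drug seem feeble. Marking the tips daily separates inhibition from recovery.

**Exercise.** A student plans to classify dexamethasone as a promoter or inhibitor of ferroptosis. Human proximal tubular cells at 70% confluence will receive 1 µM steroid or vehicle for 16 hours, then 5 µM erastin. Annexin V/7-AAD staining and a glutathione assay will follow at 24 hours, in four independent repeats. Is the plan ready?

**Solution.** The classification rests entirely on the finish, by which time compensation may have hidden the opening response. The stain, like final root length, cannot show the route taken. The student would probably write "inhibitor" and miss a period of sensitisation.

Unlike the root effect, this one can reverse, so both windows matter. Dexamethasone gives more death at 16 hours but less at 24, at least in one tubular line. Receptor-dependent ferritin induction and lower labile iron appear to overcome the loss of glutathione.

Revise the plan to cover death onset through extensive control death, including both times. At each, calculate R, the double-negative fraction with steroid and erastin divided by that with vehicle and erastin. Reversal requires R to pass from below 1 to above 1, supported by a treatment-by-time interaction. Alongside glutathione, measure ferritin heavy chain and labile iron in both phases. For iron, apply 1 µM FerroOrange for 30 minutes in serum-free medium and read immediately without washing.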